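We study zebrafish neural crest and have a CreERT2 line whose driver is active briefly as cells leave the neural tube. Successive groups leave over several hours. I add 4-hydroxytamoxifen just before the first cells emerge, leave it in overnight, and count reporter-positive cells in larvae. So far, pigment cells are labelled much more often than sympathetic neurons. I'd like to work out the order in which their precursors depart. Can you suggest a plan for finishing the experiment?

The fraction of a lineage that gets labelled depends on how much Cre its precursors made as well as on when drug was present. Your overnight bath covers several groups. If the driver strengthens over time, the last to leave could label best, so your counts cannot yet give an order. The decisive test is which derivative loses label first when treatment starts later.

1. Collect eggs from a short spawning, hold the temperature constant, and stage by somite number.

2. Compare Cre in early and late departing cells. After equal drug exposures, stain the stages together for the oestrogen receptor domain, image identically, and measure nuclear intensity. A rise warns of bias towards late cells, though it does not prove causation. A steady or falling driver may show no such bias.

3. Measure the active window. Find its onset using nuclear Cre and PCR for the recombined reporter. Then treat and rinse embryos before the driver comes on. Label above vehicle controls gives a lower bound on persistence. Mouse timings should not be assumed to hold in fish.

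4. Put most of your embryos into a series of start times, perhaps two hours apart, at one concentration. Keep drug present until departure has finished.

5. Once both derivatives have formed, identify them independently of the reporter and divide labelled cells by total cells for each. Compare them within each larva. If neuronal label falls away while pigment label persists, the neuronal precursors passed through the driver-positive state first, however faint their original coverage. Low coverage may simply mean inefficient recombination.

6. If you need to mark the early group alone, find a driver that the later lineage lacks, and confirm exclusion after that lineage has differentiated. Treating far ahead of expression is likely to give sparse label, and neither that nor a lower concentration can be assumed to be selective.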